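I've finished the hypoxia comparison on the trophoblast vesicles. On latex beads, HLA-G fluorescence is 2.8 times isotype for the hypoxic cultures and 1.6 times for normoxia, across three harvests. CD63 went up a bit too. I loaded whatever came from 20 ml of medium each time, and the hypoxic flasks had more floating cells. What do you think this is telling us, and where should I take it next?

Most likely you loaded more material from the hypoxic flasks, through greater vesicle release, debris from dying cells, or both. The higher CD63 and extra floaters fit that, so you can't yet claim more HLA-G per vesicle. Shifts this small could also be antibody sticking nonspecifically to vesicles, which an isotype can miss.

First, divide HLA-G by CD63 for each harvest, using isotype-subtracted medians. A consistently higher ratio would suggest enrichment if the stain is specific, although hypoxia can change CD63 too.

Then repeat with viable cell counts at harvest, clearing at 2,000 g and 10,000 g before size exclusion. Include antibody alone on blocked beads, and identically processed vesicles from HLA-G-negative cells such as JAR at both oxygen levels. Count only HLA-G signal consistently above those vesicles. Load equal particle numbers (or protein) at three dilutions to avoid bead saturation, and blot for HLA-G, TSG101 and calnexin to check for debris. If viability is below about 90%, use shorter or milder hypoxia. Report yield per viable cell too, since greater release would itself be worth following up.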